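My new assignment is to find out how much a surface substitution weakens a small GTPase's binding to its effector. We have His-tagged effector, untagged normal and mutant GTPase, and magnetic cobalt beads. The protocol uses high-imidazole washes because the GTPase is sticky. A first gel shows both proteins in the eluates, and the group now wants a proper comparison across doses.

Above all, I must compare GTPase recovery at fixed effector input, and test whether effector recovery changes before ever dividing by it. Bound GTPase might hold extra effector on the beads through the washes. Both bands would then grow together with wild type, and their ratio would conceal some of the mutant's defect.

I will therefore include an effector-only tube in every independent replicate and display recovered effector against dose for both variants. Should everything scatter around that baseline, dividing is defensible. Any reproducible dependence on GTPase means I leave it out of the calculation. The evidence for this behavior is limited, so my controls will have to decide.

Each variant and dose also needs an effector-free blank. Keeping bead volume, washes and loaded fraction the same, I will read pmol from each protein's own standards on that gel. Relative binding is then (mutant − its blank) / (wild type − its blank).

For comparison, I will also compute the normalized version. Neither gives an affinity, so I will describe the defect cautiously and retest it with immobilized biotinylated GTPase.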